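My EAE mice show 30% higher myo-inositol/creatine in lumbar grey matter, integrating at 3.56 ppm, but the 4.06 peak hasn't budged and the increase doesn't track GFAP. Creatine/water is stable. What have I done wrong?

You're probably measuring a rise in glycine. Its singlet appears to dominate the 3.56 ppm peak in mouse lumbar grey matter and can increase in EAE. A real myo-inositol rise should also lift 4.06 ppm, although that peak is weak and vulnerable to water suppression.

Integration can't separate them, so refit up to 4.2 ppm with both in the basis, checking whether myo-inositol's 3.61 ppm signal rises too. If its Cramér-Rao bounds mostly exceed about 15%, call its change undetermined. Also compare linewidths and baselines between groups, since broadening or inflammatory macromolecule signals can bias integrals.

To confirm, scan phantoms and a few mice at a TE near 30 ms, where coupled myo-inositol fades faster than glycine, or run high-resolution NMR on cord extracts. Until then, report the increase as probably glycine, with a possible myo-inositol contribution, and avoid calling it gliosis.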